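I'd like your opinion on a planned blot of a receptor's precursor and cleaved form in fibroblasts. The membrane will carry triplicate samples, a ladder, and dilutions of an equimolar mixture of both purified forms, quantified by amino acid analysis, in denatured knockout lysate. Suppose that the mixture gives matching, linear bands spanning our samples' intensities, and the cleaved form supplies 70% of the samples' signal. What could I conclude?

You want to read band shares as molecular shares, which goes wrong if an antibody gives more signal for one form than another. That can happen despite a common epitope, and it can either inflate or conceal cleavage.

In your supposed result, though, equal numbers of molecules give equal bands. Those numbers come from a method involving no antibody, and the equality holds in lysate, on the same membrane, across the relevant range. There is no difference in response to correct.

Use the ordinary band fraction, and conclude that the cleaved form makes up about 70% of those two forms together.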